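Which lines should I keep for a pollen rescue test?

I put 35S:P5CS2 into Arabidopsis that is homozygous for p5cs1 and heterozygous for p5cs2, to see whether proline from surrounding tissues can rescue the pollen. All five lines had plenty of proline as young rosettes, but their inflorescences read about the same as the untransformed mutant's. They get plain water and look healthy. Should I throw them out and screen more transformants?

Keep them, and water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering until you finish. The 35S:P5CS transgene can apparently go silent around flowering, so replacements may fade too, and plain water biases you toward finding no rescue. Mild salt can restore floral proline without evidently worsening pollen defects.

Grow wild type, mutant and transgenics with and without salt. The evidence comes from one group, so confirm that salted transgenic inflorescences clearly exceed salted mutants in proline and approach unstressed wild type. Lower the dose if wild-type pollen suffers.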